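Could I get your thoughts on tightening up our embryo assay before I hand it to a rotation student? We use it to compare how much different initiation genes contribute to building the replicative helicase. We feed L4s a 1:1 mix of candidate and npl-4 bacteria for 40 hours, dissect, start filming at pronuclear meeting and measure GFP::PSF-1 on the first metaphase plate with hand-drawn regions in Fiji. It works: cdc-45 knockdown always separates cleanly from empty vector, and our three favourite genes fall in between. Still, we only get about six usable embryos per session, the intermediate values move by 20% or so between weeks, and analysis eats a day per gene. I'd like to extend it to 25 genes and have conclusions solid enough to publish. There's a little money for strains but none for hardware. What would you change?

I'd first change the readout, because losing an activator such as SLD-2 also lowers mitotic PSF-1, even though the helicase gets built. Drop npl-4 and film the female pronucleus from the end of meiosis II. Either defect delays decondensation. PSF-1 absent from those chromosomes indicates failed assembly, given normal licensing and nuclear PSF-1. Persistence suggests failed activation (confirm with tagged CDC-45).

Intermediate signals could also reflect RNAi efficiency. Screen all 25, then spend the strain money on tagged alleles to measure depletion of the best hits.

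- Run empty vector, cdc-45 RNAi (failed assembly) and an mcm-10 deletion (delayed activation) every session.
- Standardise culture density, temperature and feeding time, using plates under two weeks old.
- Dissect more worms per mount to find meiotic embryos, and take short stacks.
- Use a red histone marker to time decondensation and generate masks in a Fiji macro, comparing chromosomes with nucleoplasm.
- Collect three independent feedings per gene, treating feedings as replicates.

Confirm hits with a non-overlapping RNAi clone, and have the student retest your three favourites first.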